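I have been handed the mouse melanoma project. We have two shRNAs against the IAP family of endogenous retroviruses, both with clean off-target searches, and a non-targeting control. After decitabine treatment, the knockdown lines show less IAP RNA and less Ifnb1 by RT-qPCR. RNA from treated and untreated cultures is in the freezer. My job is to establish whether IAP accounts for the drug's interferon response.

Before I credit IAP, I need to know what else went down. Retroviral double-stranded RNA stimulates interferon and NF-κB, which can drive other retroviral promoters. Removing one source might therefore quiet several, and a sequence search would never show it. The evidence for such spread is thin and comes from human cells, so I will check it in ours.

I'll pick about five other families that these cells express or induce, including distant ones with no hairpin match. For each, I'll align and cluster the copies, put primers in each cluster's most conserved stretch, and confirm that they cannot amplify IAP. They go on the plate beside IAP, with each hairpin separate, with and without drug, and with no-reverse-transcriptase wells.

The fraction remaining is 2^(−ΔΔCt), normalized to reference genes and the non-targeting line. I'll count a family as spared only if its confidence interval rules out a meaningful loss.

If others drop, I'll write that targeting IAP lowered several families and weakened the response. If they hold, I'll claim specificity among those measured.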